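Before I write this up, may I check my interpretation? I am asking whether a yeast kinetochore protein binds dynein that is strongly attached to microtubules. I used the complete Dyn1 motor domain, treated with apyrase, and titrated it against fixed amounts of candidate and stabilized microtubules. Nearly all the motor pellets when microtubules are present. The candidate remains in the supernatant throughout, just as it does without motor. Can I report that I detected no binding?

Yes, you can. A negative result can mislead when the microtubule-binding domain has been cut out and fused to a scaffold, because the chosen boundaries then set the stalk's register. A Dyn1 3015–3309 fusion, for example, adopts the weak state and can partly conceal an interaction.

You used the complete motor domain, with nucleotide depleted by apyrase. Its stalk is controlled by its own ATPase ring, and the nucleotide-free motor is in the strong-binding state. There is no artificial stalk junction to correct, so you need neither a graft nor a cross-link.

Proceed with the ordinary analysis. For each reaction, calculate the candidate's pelleted fraction as pellet/(pellet + supernatant), using equivalent loadings. Subtract the value without motor, and plot the remainder against the amount of motor pelleted. Show your replicates, and run a dilution series of the candidate to establish the smallest amount you could have seen.

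Then report no detectable binding to nucleotide-free, microtubule-bound motor domain, stating the buffer and highest concentration tested. An interaction too weak for that range remains possible.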